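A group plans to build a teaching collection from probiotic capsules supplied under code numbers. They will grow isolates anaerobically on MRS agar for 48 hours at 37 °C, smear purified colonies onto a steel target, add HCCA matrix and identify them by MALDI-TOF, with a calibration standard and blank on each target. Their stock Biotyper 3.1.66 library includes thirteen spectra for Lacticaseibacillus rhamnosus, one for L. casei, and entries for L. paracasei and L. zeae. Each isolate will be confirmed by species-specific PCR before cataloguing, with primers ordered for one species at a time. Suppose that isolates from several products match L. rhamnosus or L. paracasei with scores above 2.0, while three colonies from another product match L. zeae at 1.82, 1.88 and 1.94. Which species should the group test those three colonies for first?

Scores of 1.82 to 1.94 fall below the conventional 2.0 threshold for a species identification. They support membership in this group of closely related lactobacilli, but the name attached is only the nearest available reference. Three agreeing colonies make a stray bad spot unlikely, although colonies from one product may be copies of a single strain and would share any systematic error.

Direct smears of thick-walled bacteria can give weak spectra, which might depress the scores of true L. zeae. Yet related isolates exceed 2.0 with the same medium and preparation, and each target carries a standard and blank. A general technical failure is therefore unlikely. A sound run can still misname particular isolates, and this combination of name and score has been found experimentally to mislead when probiotics are identified with the stock library. After direct smearing, colonies reported as L. zeae just below 2.0 are most likely L. rhamnosus. This is empirical knowledge from a small base, with no confirmed explanation, and nothing in the library's composition would predict it. Thirteen references do not guarantee that every production strain will match its own species, even when strains from other capsules do. L. casei remains possible, given its closeness to L. zeae, but it is the second choice at these scores.

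The group should test the three colonies for L. rhamnosus first, using an assay that discriminates it from the rest of this group, with L. casei, L. paracasei and L. zeae DNA as negative controls. That PCR will show whether the usual pattern holds for this product. Until it does, the catalogue should list the colonies only as Lacticaseibacillus species.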